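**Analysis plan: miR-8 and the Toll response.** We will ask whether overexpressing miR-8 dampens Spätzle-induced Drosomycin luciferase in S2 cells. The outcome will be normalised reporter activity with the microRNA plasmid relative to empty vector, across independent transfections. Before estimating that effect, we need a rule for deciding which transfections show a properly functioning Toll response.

Validity will rest on MyD88 and Imd knockdowns. Relish, the obvious negative control, could wrongly exclude sound runs: silencing it lowers this response in certain S2 cells, documented for one stock at minimum, where silencing Imd does not. Because this varies among laboratories, we will compare Relish with GFP dsRNA in our Spätzle-expressing cells, after confirming that Relish and Imd dsRNAs suppress an Attacin A reporter induced by heat-killed E. coli. We will estimate the miR-8 effect from every transfection in which, relative to GFP, MyD88 dsRNA blocks induction and Imd dsRNA spares it.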